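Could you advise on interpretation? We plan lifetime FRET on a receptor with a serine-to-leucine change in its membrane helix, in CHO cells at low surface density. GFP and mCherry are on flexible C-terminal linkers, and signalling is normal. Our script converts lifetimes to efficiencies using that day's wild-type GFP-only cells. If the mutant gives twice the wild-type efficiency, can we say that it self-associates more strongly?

I notice that your script applies a standard from one specimen to a different one. Any mismatch in a borrowed standard gets reported as a property of the thing under study. Brain imagers see this when stock tissue maps bias the gray and white matter assigned to each person, however clean the group average looks.

Your stock map is the wild-type lifetime. Imagine that it is 2.4 ns, while the mutant's is really 2.2. With 8% FRET in both, the mutant pair would read about 2.02 ns, which your script would call 16%. You would announce a doubling where association hadn't changed.

I can't say whether your mutant shifts, or in which direction, since the cause of these shifts is unknown. But a faraway point mutation can move the donor-only lifetime as much as energy transfer does, and neither a flexible linker nor normal signalling excludes it. Transfect each variant with and without its acceptor every session, and have the script use that variant's own amplitude-weighted donor lifetime. If the increase survives at matched acceptor expression, check it by co-immunoprecipitation.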